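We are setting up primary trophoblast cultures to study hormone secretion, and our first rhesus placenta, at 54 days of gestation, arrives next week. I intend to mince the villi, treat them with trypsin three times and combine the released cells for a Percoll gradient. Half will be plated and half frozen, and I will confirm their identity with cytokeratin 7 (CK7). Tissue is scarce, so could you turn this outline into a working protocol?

The change that matters most is to continue for eight digests and build your cultures from the last five. At this stage, the first three tend to release debris and a few cells that attach and freeze badly. The later ones can supply many more trophoblasts. You might expect such long digestion to fill the culture with stroma, but after Percoll and plating there may be very little.

1. Wash and mince the villi, and do every digestion at 37 °C.
2. Give them 10 minutes in 0.1% trypsin and then 10 minutes in 0.2%, both without agitation.
3. Follow with 30 minutes in 0.2% with agitation. Set these three supernatants aside with serum as a comparison sample.
4. Perform five more agitated 30-minute digests in fresh 0.2% trypsin. After each, let the fragments settle, draw off the liquid and add serum to 10%.
5. Pellet and combine these five collections, then pass them through gauze and nylon mesh.
6. Centrifuge for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells. Process the comparison sample separately.
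7. Plate on collagen, and freeze your reserve in 10% DMSO.
8. After 24 hours, stain both pools for CK7, vimentin and nuclei together, and count 100–200 cells per field.

Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei, and you want 90% or better. Do order the vimentin antibody. Around half of the early cells may carry both markers, and CK7 alone would pass these unidentified cells as trophoblasts.

The best dividing point is not established, and experience with this schedule is narrow. Since your setup is new, carry a portion of each round through separately and compare purity, yield, attachment and recovery after thawing. In future runs, stop where yield drops or vimentin-only cells begin to climb.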